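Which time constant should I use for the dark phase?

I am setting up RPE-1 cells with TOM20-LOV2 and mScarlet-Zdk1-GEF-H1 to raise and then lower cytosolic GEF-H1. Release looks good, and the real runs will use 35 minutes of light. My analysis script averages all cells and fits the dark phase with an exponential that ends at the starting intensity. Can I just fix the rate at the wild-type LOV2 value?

Leave both the rate and the plateau free, and fit each cell separately. Use F(t) = P + (F_lit − P)exp(−kt) on bleach-corrected cytosolic intensity, where F_lit is the fully released level and t starts at lights-off. Then compare the plateau P with that cell's baseline.

The LOV2 rate only tells you how soon the photosensor resets. GEF-H1 still has to reach an available anchor, and the one you are using has a tendency to aggregate. Your signal could drop partway or hardly move, however good the release. I can't give you a replacement constant, because this failure is only known qualitatively.

Do a test run with the full 35 minutes and a good half hour of darkness, watching for aggregates and for cargo returning to mitochondria. Unless it returns fully, switch to an anchor ordered TOM20, coiled coil, moxBFP, coiled coil, LOV2. Excite the BFP only after the run, since that also activates LOV2.

Collect twice the cells you need, as around half may fail even then. Averaging would make that mixture look like uniform partial recovery, so report failures separately.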